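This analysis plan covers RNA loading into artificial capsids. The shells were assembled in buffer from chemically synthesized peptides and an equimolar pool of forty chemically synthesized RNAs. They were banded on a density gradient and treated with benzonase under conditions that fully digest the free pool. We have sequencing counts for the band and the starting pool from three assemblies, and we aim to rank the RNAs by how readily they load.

We will interpret protected RNA in the band as loaded. That reading becomes unsafe when shells come from cells, whose own complexes can band alongside them with nuclease-resistant RNA. Such preparations need a matching fraction from capsid-free cells. Our components are all synthetic, so there is no cellular material to control for.

For each RNA, we will divide its counts per million in the band by its counts per million in the starting pool. We will then rank the RNAs by mean log2 ratio and report the spread across assemblies.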